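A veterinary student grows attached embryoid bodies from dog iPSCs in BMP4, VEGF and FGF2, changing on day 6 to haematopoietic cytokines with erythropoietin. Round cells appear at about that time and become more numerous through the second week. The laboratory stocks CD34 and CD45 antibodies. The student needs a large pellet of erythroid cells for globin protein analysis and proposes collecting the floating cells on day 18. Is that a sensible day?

The material wanted here is erythroid cells, the product that accumulates in these cultures. Waiting is harmful when the target is CD34+CD45+ progenitors, which appear around days 6–7 and can disappear by day 9. This analysis does not need them.

Erythroid yield equals the viable floating count multiplied by the erythroid fraction. Both rise as the culture matures towards day 18, so their product rises too, and an abundant suspension is a reasonable cue. Collect on day 18 as proposed, count the cells, and confirm their identity on a stained cytospin.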